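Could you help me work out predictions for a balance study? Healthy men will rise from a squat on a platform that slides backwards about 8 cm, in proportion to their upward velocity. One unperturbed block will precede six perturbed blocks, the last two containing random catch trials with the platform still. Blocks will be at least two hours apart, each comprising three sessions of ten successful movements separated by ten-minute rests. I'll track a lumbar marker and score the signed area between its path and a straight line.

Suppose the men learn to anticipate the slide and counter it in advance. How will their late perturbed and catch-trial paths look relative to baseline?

Let's draw a side view, measuring the lumbar marker relative to the platform and calling forward positive. At baseline, we have a fairly upright path with each man's own slight curve, so his signed area needn't be zero. When the platform first slides, it carries his feet backwards while inertia leaves his trunk behind, ahead of his feet. His path bows forwards and the area rises.

Now we let him learn. Because the slide follows his own upward velocity, he can predict it and build a backward correction into the rise. With the platform moving, the correction and disturbance largely cancel. On a catch trial, he launches the same correction with nothing to oppose it, and he veers backwards until feedback rescues him.

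We should ask whether his ordinary rise could drift over such a long procedure, making the first block a poor reference. To change our prediction, that drift would have to rival the correction for an 8 cm slide, plausibly a few centimetres. Sets of ten successful rises, with ten-minute rests and hours between blocks, are light work for healthy men even allowing for failed attempts, and standing up is already thoroughly practised. Drift should therefore be small, and it would shift the interleaved perturbed and catch trials together. Any compensation retained between blocks is the learning we want to measure.

So we expect late perturbed paths to move back towards baseline, with a much smaller forward area than in the first perturbed trials. Some forward bow will probably remain, since staying balanced doesn't require retracing the original path. Catch-trial paths should bow backwards past baseline, giving a negative baseline-subtracted area. That opposite-signed aftereffect is our evidence of anticipation, because stiffening or reacting faster would alone leave catch trials close to baseline.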